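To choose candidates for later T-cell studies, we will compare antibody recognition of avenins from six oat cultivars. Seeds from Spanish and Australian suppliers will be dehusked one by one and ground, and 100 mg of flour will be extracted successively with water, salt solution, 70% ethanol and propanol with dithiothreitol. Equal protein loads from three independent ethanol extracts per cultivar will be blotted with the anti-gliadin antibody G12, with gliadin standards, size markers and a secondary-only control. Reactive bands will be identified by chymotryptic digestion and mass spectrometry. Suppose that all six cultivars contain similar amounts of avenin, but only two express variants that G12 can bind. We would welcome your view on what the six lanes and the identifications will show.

Stray wheat, barley or rye is the first consideration, because G12 binds their prolamins much more strongly than avenins, so slight contamination could make a negative cultivar look positive. Dehusking seeds individually excludes foreign grains and removes most adhering dust, however, making this unlikely with clean grinding equipment.

Reactive avenins could also be lost to another fraction. Some disulfide-linked material will emerge only with propanol and dithiothreitol, but avenins dissolve well in 70% ethanol, and nearly all of a reactive variant would have to go elsewhere to erase its band.

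The blot should therefore show one or a few bands at roughly 20 to 35 kDa in the two cultivars with binding variants, consistently across their three extracts. The other four lanes should be at or near background despite similar avenin loads. Gliadin standards should react strongly, and the secondary-only control should be blank. Chymotrypsin suits these proteins, which have few tryptic sites, and the bands should be identified as avenins, probably carrying sequences related to the G12 epitope QPQLPY rather than exact matches. Several avenins may share a band, so the identifications may not single out the binder. The two positive cultivars are sensible T-cell candidates, with a negative one included for comparison, since lack of G12 binding does not establish lack of T-cell epitopes.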